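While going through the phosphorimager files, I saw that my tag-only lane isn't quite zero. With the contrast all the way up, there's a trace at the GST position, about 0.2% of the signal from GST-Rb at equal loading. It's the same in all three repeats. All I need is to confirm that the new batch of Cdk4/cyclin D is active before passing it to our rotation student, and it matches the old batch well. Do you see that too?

A trace like that is normal. With plenty of protein and an active kinase, GST can pick up a little nonspecific label, and a phosphorimager at full contrast will show it. Your GST-Rb signal is about 500 times higher and matches the old batch, so the new Cdk4/cyclin D is active and ready to hand over.

Give the student single-use aliquots stored at minus eighty, along with your reaction conditions and one of these images to compare with their first run.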